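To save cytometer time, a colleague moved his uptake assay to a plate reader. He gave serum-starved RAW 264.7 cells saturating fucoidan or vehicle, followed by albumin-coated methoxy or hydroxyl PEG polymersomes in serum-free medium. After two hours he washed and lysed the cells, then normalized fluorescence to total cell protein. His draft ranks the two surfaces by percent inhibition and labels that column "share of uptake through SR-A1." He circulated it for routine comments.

The column cannot carry that label, and the plate needs protein-free polymersomes. His calculation treats fucoidan as something that only subtracts uptake. In these cells and this medium, it can also add uptake, even when particles carry no protein. A lysate pools both effects, so weak apparent inhibition may understate the receptor's role. If enhancement differs between surfaces, the ranking could also be wrong.

He should rerun each surface with and without albumin, crossed with fucoidan and vehicle, on several independent days. After subtracting matching cell-only lysate blanks and normalizing to protein, he should divide each treated signal by its vehicle signal. He can then compare coated and bare responses using the interaction term in a model of log fluorescence that accounts for day.

The revised table should show both ratios. Against increased bare uptake, a coated decrease supports albumin recognition, no change suggests possible masking, and a comparable increase provides no support. Even dividing one ratio by the other gives no validated receptor share. Attribution to SR-A1 should await viability checks and knockdown.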